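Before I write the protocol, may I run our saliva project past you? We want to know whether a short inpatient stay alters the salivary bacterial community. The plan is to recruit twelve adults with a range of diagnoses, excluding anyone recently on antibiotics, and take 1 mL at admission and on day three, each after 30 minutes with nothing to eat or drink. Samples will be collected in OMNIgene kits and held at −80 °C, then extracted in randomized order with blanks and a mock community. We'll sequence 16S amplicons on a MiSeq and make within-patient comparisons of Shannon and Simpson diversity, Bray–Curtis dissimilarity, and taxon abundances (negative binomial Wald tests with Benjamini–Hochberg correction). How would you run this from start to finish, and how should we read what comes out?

I'll start with what touches the saliva. The OMNIgene stabiliser stops growth, but it also lyses some cells, so spinning the sample and keeping only the pellet would lose DNA from fragile taxa while retaining tough Gram-positives. That bias could be large, but extracting whole, mixed lysate with bead beating avoids it. Freezing should add little once the DNA is stabilised, and both visits get the same treatment.

Next I wonder about the tubes, buffer and extraction reagents, which can contribute bacterial DNA. Saliva holds roughly a hundred million bacteria per mL, so that background should be negligible, and your blanks will check it.

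Then there is what touches the mouth. Chlorhexidine, new antibiotics or recent brushing could shift the community appreciably, and a 30-minute fast won't undo that. I'd record these exposures, sample before oral care, and decide beforehand how to handle patients who start antibiotics.

The plan is sound, and I'd run it as proposed. Collect at matching times of day where possible, fill to the line with liquid rather than foam, mix and freeze. After thawing, follow the kit's heating step and extract in randomized order, with pairs in the same batch and the mock in stabiliser. Sequence V4 or V3–V4 in one run, aiming for roughly 20,000 or more reads per sample, then denoise, remove chimeras and check the controls. Compare Shannon and Simpson at even depth with paired tests, test Bray–Curtis by PERMANOVA with permutations restricted within patients, and include patient in the negative binomial model, checking that no single person drives a hit. I'd expect samples to cluster by person, with little consistent change by day three. Twelve pairs can reveal only large shared shifts, so a null result leaves subtle ones open, while a positive result describes relative abundance changes accompanying the stay, including illness and treatment.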